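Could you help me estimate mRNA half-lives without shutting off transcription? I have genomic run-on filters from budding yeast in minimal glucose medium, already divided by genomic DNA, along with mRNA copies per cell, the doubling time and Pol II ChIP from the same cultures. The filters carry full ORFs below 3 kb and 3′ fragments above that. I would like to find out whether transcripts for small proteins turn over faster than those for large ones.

Fix the synthesis rates first, or short transcripts will look too unstable. Even after genomic DNA division, run-on signal drops with length more steeply than ChIP does, and that excess would pass straight into your answer.

Convert both log2 datasets to z-scores across shared genes, saving the run-on mean and standard deviation (SD). On each side of 3 kb, fit each assay against ORF length by lowess, starting at a 20% span. Let b be the run-on curve minus the ChIP curve at a gene's length. Unless the curves already match, use rate = 2^((run-on z − b) × SD + mean). Just closing the gap at 3 kb would leave the false slope on both sides.

Next, scale to absolute units against the roughly 2,000 genes with the highest values of copies × ln2 × (1/half-life + 1/doubling time), using existing half-lives for this calibration. Your estimate is then half-life = ln2/(rate/copies − ln2/doubling time).

This correction has support from only one platform and takes ChIP's trend as real, so show your size comparison with and without it.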